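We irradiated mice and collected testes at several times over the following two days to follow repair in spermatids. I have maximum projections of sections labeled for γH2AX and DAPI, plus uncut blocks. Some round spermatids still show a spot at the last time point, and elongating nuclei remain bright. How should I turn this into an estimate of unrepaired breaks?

The developing acrosome is pressed so tightly against the nucleus that projections merge the two. If your antibody binds it, that staining could pass for failed repair. Evidence for such binding is slight, and not every lab finds the signal in round spermatids. Test it directly, as a dark no-primary control and good sex bodies are expected either way.

Cut fresh sections and include peanut agglutinin at around 5 µg/mL in a spectrally distant channel. Take sequential confocal stacks at roughly 0.3 µm intervals, check single stains for bleed-through, and survey unirradiated tubules plane by plane.

Only for stages where γH2AX follows the lectin, trim the acrosome and a measured blur margin out of the DAPI volume. Start by accepting foci at double the nucleoplasmic background in two planes, then tune this on your untreated and irradiated samples. Mark unresolved cells unscorable.

Elongating nuclei make real γH2AX at about steps 9–12, so compare their background-corrected mean intensity with same-step controls. Verify lingering damage using a different γH2AX antibody and a comet assay.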